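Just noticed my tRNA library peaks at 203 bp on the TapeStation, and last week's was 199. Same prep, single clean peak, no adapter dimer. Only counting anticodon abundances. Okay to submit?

Yes, go ahead and submit. A shift from 199 to 203 bp is only 2%, well within normal TapeStation sizing variation between runs. With the same prep, a single clean peak and no adapter dimer, there is no reason to rerun it or add another cleanup, and a difference this small is no concern for anticodon counting.

The remaining steps are just the usual ones:

1. Quantify by Qubit or library qPCR, whichever your facility prefers. Using 199 or 203 bp changes the calculated molarity by only 2%, so either is fine for pooling.
2. Check that the indexes are distinct if this library will share a lane with last week's.
3. Give the facility the library size and adapter type, and mention that it is a tRNA library. These can have low base diversity, so they may want to add extra PhiX.
4. Request enough read length to cover the whole insert plus any UMI. Single reads of 100 bases suit most designs, while 150 leaves room for the longer leucine and serine tRNAs with extra adapter bases.

Keep a few microlitres in the freezer in case you want more reads later.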